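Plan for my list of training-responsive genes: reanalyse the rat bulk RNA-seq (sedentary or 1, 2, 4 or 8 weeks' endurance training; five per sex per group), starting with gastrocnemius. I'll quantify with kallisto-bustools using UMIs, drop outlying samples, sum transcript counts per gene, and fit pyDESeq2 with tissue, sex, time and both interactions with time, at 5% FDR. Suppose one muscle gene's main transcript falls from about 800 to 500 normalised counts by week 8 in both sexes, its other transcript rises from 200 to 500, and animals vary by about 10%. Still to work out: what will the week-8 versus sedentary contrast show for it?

At first sight, this gene belongs on the list. Its main transcript falls by nearly 40% (log2 fold change about -0.68) and the other rises 2.5-fold (about +1.32). Both changes are large against 10% variation between animals, the counts are healthy, and the sexes agree.

What could undo that is the summing step, because pyDESeq2 only sees the gene total. Sedentary animals have 800 + 200 = 1,000 counts, and week-8 animals have 500 + 500 = 1,000. The two changes cancel before any model is fitted.

Could something restore a difference? Unequal transcript lengths can shift summed read counts during an isoform switch, but UMI counting reduces that effect, and these figures are already the counts being summed. The interaction terms cannot help, since the total is flat in both sexes. More animals would only tighten the estimate around zero. With ten per group, the standard error should be roughly 0.07 log2 units, or roughly 0.1 within one sex, so the result will look like a convincingly stable gene.

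To capture responses like this, I need to keep the transcript-level estimates and add a differential transcript usage test, such as DRIMSeq or DEXSeq. The minor transcript's share rises from 20% to 50%, which should be readily detected provided the reads cover sequence that distinguishes the two. I should also make sure the contrast is specific to gastrocnemius, given the tissue-by-time interaction, and label the existing list as genes whose total abundance changes.

The cancellation is what holds. The week-8 versus sedentary contrast will show a mean near 1,000 counts, a log2 fold change near zero and almost certainly a non-significant adjusted p-value. The gene will be missing from my list despite a strong, real isoform switch with training.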